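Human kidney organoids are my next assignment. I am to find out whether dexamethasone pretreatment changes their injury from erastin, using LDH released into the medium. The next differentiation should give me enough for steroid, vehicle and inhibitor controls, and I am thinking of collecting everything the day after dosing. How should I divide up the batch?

One collection could give me half the story. In a human tubular cell line, dexamethasone means more erastin-induced death than vehicle at 16 h but less at 24 h. I do not know that organoids follow suit, so I need to look. With pretreatment fixed, I will compare steroid and matched vehicle as killing starts and again once vehicle organoids are extensively damaged, expressing LDH as a percentage of the lysed total. I will split each of three independent batches between those collections and report each time's direction separately.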